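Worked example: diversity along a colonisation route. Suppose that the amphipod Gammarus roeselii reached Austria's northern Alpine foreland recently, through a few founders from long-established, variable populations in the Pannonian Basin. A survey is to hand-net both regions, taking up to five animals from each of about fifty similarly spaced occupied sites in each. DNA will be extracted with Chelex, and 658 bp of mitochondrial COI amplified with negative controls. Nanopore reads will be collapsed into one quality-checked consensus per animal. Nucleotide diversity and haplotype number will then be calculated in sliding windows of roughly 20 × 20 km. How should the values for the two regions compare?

I begin with what a few founders can carry. COI is maternally inherited, so each founding female brings essentially one haplotype, and drift may remove some of those. Could mutation have replenished them? At roughly 1 to 2% per million years, a 658 bp lineage gains one substitution every 75,000 to 150,000 years or so. A recent colonisation leaves time for only occasional rare variants, mostly one step from a founder.

Could the foreland look poor merely because I sequenced fewer animals there? Haplotype counts do rise with sample size, and five animals will miss rare types at any site. But both regions have about fifty similarly spaced sites and the same cap, giving up to 250 animals each and comparable numbers per window. To manufacture the contrast, foreland windows would need consistently to yield only one or two animals while Pannonian windows yielded many more, and nothing suggests that. Nucleotide diversity, being an average over pairs, is also largely unbiased by sample size. Sparse windows will be noisy in both regions, and rarefying counts would handle any modest imbalance.

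I also consider whether founders from deeply divergent lineages could keep nucleotide diversity high despite having few haplotypes. That would require those lineages both to arrive and to persist together at substantial frequencies. It could produce a local hotspot, but with few founders and subsequent drift, it is less likely than dominance by one lineage.

I therefore expect both haplotype number and nucleotide diversity to be clearly lower in the northern Alpine foreland. Many windows there should hold just one or two haplotypes, with nucleotide diversity at or near zero. Pannonian windows should generally hold more haplotypes and show higher, if patchy, diversity, with the common foreland haplotypes being a subset or close relatives of the Pannonian ones.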